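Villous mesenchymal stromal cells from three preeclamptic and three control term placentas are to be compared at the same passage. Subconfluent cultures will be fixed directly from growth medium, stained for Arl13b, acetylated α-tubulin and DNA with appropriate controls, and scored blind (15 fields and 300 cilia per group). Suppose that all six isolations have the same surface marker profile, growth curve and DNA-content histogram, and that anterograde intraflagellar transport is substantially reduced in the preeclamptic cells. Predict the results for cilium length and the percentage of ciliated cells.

Let's start with what builds a cilium. The axoneme grows at its tip, and anterograde transport delivers the tubulin needed to offset continual turnover there. If we substantially cut delivery, assembly balances disassembly at a shorter length. Some cells will also fail to build a recognisable cilium, although residual transport should let many keep a short one.

Could the cell cycle mislead us? We are fixing growing cultures, and cells resorb their cilia before mitosis, so a group that cycled differently could look defective. To produce a clear difference that way, we would need an appreciable shift in proliferation or phase distribution. Our growth curves and DNA histograms match. DNA content cannot separate G0 from G1, but a much larger quiescent pool should also alter growth, so this is an unlikely explanation. Growth medium will lower ciliation in both groups relative to serum starvation, without removing their dependence on transport.

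We might also miss the shortest stubs, which would inflate the measured mean length and lower the ciliated count. With two ciliary markers, that should mostly affect borderline structures. It could shift some of the effect from length to frequency, but would hardly hide a substantial defect.

So we predict shorter cilia in the preeclamptic cells, with the whole length distribution shifted downward, and a lower percentage of ciliated cells. Shortening is the firmer prediction. The fall in percentage may be modest, depending on how many cells drop below the transport needed to maintain a visible cilium.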